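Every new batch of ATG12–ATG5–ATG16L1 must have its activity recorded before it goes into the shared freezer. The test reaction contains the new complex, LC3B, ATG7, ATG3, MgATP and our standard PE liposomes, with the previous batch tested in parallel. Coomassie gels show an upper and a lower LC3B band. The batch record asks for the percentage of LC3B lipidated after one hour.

1. Preclear the proteins, then include controls lacking ATG3, liposomes or ATP. The no-ATG3 tube matters most because it preserves soluble AMPylated LC3B, an ATG7 product that can co-migrate with LC3B-II and make a bad batch pass. Leaving out ATP abolishes both.

2. Centrifuge unquenched reactions at approximately 180,000 × g for 30 minutes. Intact liposomes carry the conjugate down and leave the intermediate in solution.

3. Collect all supernatant immediately, since leftover liquid contaminates the pellet.

4. Adjust both fractions to one final volume with sample buffer and run equal portions. This makes their intensities directly comparable.

5. Measure unsaturated, background-corrected bands. Record 100 × lower pellet band / combined LC3B signal from both lanes, so only membrane-bound product earns credit.

6. Inspect the control pellets for protein stuck to the tube. Do not subtract an unfractionated control value, because active batches may consume the intermediate.

7. Record the lower supernatant band's share of total LC3B. The error has no established size for this ligase, and this share estimates it.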